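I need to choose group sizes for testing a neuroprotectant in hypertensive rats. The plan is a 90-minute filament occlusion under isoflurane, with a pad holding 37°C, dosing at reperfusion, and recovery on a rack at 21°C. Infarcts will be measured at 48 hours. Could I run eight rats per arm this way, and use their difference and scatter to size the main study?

Those estimates will only be as good as the pilot's conditions, and one influential condition is controlled for just part of the time. Where support stops before natural regulation returns, all groups can drift together. More replicates then give a more precise answer about an unintended state.

My rats lose their pad while their temperature control is probably still impaired. Cooling protects the brain, so control infarcts may be too small. It might also enhance the drug, though that is unproven. I could size the study around an effect that doesn't hold at normal temperature.

Rats kept at 37°C under isoflurane can cool to about 34.5°C roughly 45 minutes into recovery at 21°C, vehicle controls included, however fast the anesthetic clears. That dip is likely after stroke too, although it hasn't been measured directly. I can't rely on fever, since this strain averages only 37–38°C after occlusion even with warming.

I'll first log sham and stroke animals every five minutes for 24 hours, with cages half over 37°C mats for about six hours, extended as needed. Once the traces stay above 36°C, I'll run the pilot under those conditions and calculate group sizes from it.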